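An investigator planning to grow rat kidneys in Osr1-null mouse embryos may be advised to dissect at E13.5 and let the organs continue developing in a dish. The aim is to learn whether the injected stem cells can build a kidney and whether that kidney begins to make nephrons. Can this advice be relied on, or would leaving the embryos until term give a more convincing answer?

Waiting risks a false negative. Kidney formation requires more than roughly 30–40% rat cells in the tail, and strongly chimeric embryos do not live beyond E14.5, with cardiac defects the most plausible explanation. The lethal level is poorly defined, so a term litter may contain no rescues at all.

Dissection at E13.5 does recover rescued kidneys, although a neighbouring stage might serve as well or better. Culture is a serviceable route to early nephron and tubule markers, which show differentiation but fall short of proving function. Proceed as follows.

1. Dissect at E13.5, noting viability, host genotype and number of kidneys for every embryo.
2. Measure the rat fraction of each tail by flow cytometry. Lung is a poorer guide to contribution in the kidney.
3. Plot kidney number against this fraction separately for each genotype. Keep the non-null chimeras, since they occasionally lack a kidney whatever their rat content.
4. Check that some nulls exceed 30–40%. If none do, obtain more before interpreting absent kidneys.
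5. Test a subset of rescued kidneys by species-specific RT-qPCR. Expect Six2 and Ret to be almost entirely rat, alongside persistent mouse Foxd1 from the stroma.
6. Grow the others for five to seven days on 0.4 μm polycarbonate filters in DMEM with 10% fetal bovine serum, and stain for WT1, PAX2 and LTL.

The threshold applies to two related rat lines in this host and may shift with the donor background, knockout, organ or species. After any such change, compare survival, genotype, chimerism and organ formation in a few early litters and one or two later ones, using E13.5 and about E15.5 for kidneys in mice. Adopt the later date only if rescued nulls reach it. For the experiment proposed here, dissect at E13.5 and culture the kidneys.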